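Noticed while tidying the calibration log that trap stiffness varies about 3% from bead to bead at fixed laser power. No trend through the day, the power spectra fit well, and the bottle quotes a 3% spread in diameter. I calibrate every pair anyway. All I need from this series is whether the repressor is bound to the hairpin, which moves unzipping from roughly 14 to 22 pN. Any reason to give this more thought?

No, that's the scatter you'd expect from beads with a 3% spread in diameter, and good spectra with no daily trend suggest a healthy trap. Even if the whole 3% ended up as force error, it would be about 0.4 to 0.7 pN against an 8 pN shift, so it won't confuse bound with unbound. Keep calibrating each pair and carry on with the series.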